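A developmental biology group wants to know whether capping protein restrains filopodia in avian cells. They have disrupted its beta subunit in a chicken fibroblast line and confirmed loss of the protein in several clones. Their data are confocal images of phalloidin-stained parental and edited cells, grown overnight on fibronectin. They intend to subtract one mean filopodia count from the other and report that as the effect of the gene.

Measure that difference on bare glass and poly-L-lysine as well as fibronectin. The reason follows from how a count arises.

A filopodium appears only when growing actin filaments overcome the resistance of the membrane. Removing capping protein lets filaments keep growing, which favors protrusion. On fibronectin, however, knockout fibroblasts can also build excess stress fibers and focal adhesions. Strong adhesion and spreading are thought to tighten the membrane, although this explanation is untested.

The mean count N therefore depends on both genotype and surface s, and so does the effect:

D(s) = N(knockout, s) − N(parental, s).

D(fibronectin) can be near zero either because the knockout does not promote filopodia or because adhesion suppresses them. Counting more cells cannot separate these cases. Weakening adhesion can, because masking predicts that D(weak surface) and D(weak surface) − D(fibronectin) are both positive. Whether chicken cells behave this way must be tested, as follows.

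1. Prepare uncoated glass, poly-L-lysine (0.01% for 30 minutes, then water rinses) and fibronectin (20 µg/mL for one hour).
2. Seed parental cells and at least two independent clones sparsely on each, since both terms of D vary with surface. Hold serum constant, because adsorbed matrix makes glass stickier.
3. Pilot 3, 6 and 18 hours, and take the earliest time when all lines have attached and parental spreading is stable. These times and the poly-L-lysine recipe are starting points.
4. Fix gently in prewarmed 4% paraformaldehyde for 20 minutes.
5. Stain with phalloidin and for vinculin. Project confocal stacks to include raised filopodia, avoiding saturation in the brighter knockouts.
6. Measure number per cell and edge-to-tip length, then compare D across surfaces.

Dense stress fibers and enlarged adhesions where D is small suggest masking. On the weak surfaces, confirm by time-lapse that the projections grow outward, since retraction fibers would inflate N. Report each D with its substrate.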